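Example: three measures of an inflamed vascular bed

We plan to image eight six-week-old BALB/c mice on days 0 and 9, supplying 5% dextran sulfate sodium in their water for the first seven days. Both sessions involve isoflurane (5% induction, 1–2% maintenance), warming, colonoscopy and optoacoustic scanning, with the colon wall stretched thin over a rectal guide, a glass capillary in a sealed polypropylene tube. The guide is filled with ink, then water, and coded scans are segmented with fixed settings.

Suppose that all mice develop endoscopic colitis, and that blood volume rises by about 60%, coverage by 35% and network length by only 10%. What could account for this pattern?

Your three measures depend differently on vessel width, so we can check them against each other. Treating vessels as cylinders, projected coverage scales with length times diameter, and volume with length times diameter squared. A 35% rise in coverage with 10% more length implies vessels roughly 23% wider. That predicts about 66% more volume, close to your 60%.

The main alternative is that the procedure changed the vessels, since each mouse is compared with its own earlier scan. Isoflurane dilates vessels, and the guide can compress or irritate the wall. However, anaesthesia, warming, colonoscopy and stretching occur in both sessions, so their immediate effects should largely cancel. Carryover would require one brief examination to leave a 60% volume increase nine days later, which is unlikely without appreciable injury. DSS with visible colitis in every mouse is a much stronger explanation. A water-only group scanned twice would quantify any small procedural contribution.

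I would be more careful about the extra length. With fixed segmentation settings, small existing vessels become detectable as they widen and fill with blood. That could readily supply a 10% gain, so it doesn't establish sprouting, although it fits dilation well.

The pattern most likely reflects inflammatory dilation and engorgement of the existing network, with diameters up by roughly a fifth and little added resolvable vasculature. Comparing diameters in matched vessel segments would test that directly. If you want to know whether angiogenesis also contributes, add CD31 and Ki-67 co-staining at the endpoint.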